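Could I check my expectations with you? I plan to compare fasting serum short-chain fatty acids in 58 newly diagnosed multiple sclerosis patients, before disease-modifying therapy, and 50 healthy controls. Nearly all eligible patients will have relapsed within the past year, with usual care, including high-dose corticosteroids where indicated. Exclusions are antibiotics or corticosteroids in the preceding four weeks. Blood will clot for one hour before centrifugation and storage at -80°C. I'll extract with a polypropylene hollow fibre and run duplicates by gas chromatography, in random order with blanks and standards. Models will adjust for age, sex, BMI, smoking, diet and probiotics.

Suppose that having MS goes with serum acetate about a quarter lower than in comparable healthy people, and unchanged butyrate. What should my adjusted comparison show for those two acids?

You should see acetate about a quarter lower in patients, an adjusted ratio near 0.75, and a butyrate ratio near 1.

For precision, I'd assume a between-person spread of roughly 45%. With 58 patients and 50 controls, analysed on the log scale, that gives a rough 95% interval of 0.63 to 0.89 if your acetate estimate lands on 0.75. Adjustment may widen it a little, but you have a good chance of detecting the difference. Butyrate will probably be noisier because its serum concentration is so low, so expect an interval that spans 1 and still allows a modest difference either way.

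The thing I pause over is the steroids, since only patients will have had them, and any lasting effect would look like an effect of MS. Is four weeks enough? Methylprednisolone has a half-life of a few hours, a relapse course usually lasts three to five days, and its effects on glucose and fat metabolism generally settle within days to a couple of weeks. Serum acetate turns over in minutes, so it reflects production and clearance around the time of the draw. That leaves a persistent change in gut fermentation. But four weeks is only your minimum gap. With relapses spread over a year, many treated patients will be months past their course, and others won't have been treated at all. Even if a fifth of your patients still had a 10% shift, the group mean would move by only about 2%, which is small beside 25%. I'd keep the window as it is.

Both groups are fasting and share the same clotting time and extraction, and the random run order keeps instrument drift from lining up with diagnosis. I'd go ahead as planned and expect lower acetate with no clear difference in butyrate.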